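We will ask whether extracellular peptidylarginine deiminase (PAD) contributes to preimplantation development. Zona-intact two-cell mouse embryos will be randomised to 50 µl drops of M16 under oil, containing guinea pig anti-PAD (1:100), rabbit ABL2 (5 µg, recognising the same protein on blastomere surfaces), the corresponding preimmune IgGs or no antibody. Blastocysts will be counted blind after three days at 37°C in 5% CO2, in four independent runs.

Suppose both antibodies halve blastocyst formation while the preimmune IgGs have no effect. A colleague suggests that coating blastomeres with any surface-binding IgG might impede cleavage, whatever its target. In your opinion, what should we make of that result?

Preimmune IgG does not coat blastomeres, so it cannot formally separate the effect of binding PAD from that of binding anything. The question is whether coating alone could plausibly halve blastocyst formation. Cleavage is driven by an internal cell cycle and actomyosin ring, needs no external growth factors in M16, and takes place beneath a surface already crowded with glycoproteins. A layer of IgG offers little mechanical resistance. Antibodies that disturb early embryos generally do so through their targets, and even those against E-cadherin prevent compaction while division continues. Extensive crosslinking of a very abundant antigen could conceivably do harm, but a general coating effect of this size is unlikely.

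Toxicity of the preparations also deserves thought, since guinea pig serum can supply complement and antibody stocks may contain azide. However, M16 supplies no complement, any unheated antiserum would be diluted to 1%, and the rabbit IgG works separately. Provided the stocks are preservative-free or matched to their controls, two different preparations are unlikely to share an accidental toxicity that both controls lack.

The result should therefore be taken as good evidence that extracellular PAD contributes to development to the blastocyst stage in culture. The colleague's alternative is possible but is the less likely reading, and an IgG binding an unrelated surface antigen at similar density would be a useful confirmation. The experiment does not show that citrullination is required, because antibodies can obstruct a protein's binding functions too, and blastocyst counts alone do not identify cleavage as the affected step.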